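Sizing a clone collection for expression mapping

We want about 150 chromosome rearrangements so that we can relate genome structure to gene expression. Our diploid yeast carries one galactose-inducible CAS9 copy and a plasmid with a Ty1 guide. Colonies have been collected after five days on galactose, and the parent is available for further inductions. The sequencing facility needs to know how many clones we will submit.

1. Budget about three alterations per clone, excluding aneuploidy, with no multiplier for the five days. A pulse of two to four hours yields about as many. Most long-term survivors have lost CAS9, probably through the cutting itself, and so stopped changing.

2. Calculate clones needed as rearrangements wanted divided by rearrangements per clone. Only about half the alterations are structural, the rest being loss of heterozygosity. Start with 150 / 1.5 = 100 clones.

3. Genotype CAS9, but keep the negatives. They generally carry alterations, and rejecting them would waste most of the collection. List the event that removed the gene separately, because it was selected.

4. Make any additional clones with a two to four hour pulse followed by glucose. Most cells survive this, whereas roughly one in a thousand survives days of induction.

5. Remove the guide plasmid before profiling, since leaky cutting continues on glucose.

6. Sequence a small batch before fixing the order, because these yields rest on limited evidence. Count a paired terminal deletion and duplication as one candidate rearrangement, then redo step 2 with your own average.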